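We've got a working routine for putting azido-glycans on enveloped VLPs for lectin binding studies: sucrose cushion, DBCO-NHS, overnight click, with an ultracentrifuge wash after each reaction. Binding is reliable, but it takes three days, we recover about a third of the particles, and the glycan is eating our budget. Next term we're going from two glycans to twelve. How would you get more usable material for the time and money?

I'd keep the chemistry, make one large batch of DBCO-VLPs, and split it into small, concentrated click reactions with no pelleting afterwards. The spins are probably your main loss, since three at 70% recovery leave about a third. Glycan use depends mostly on reaction volume, because very little ends up on the particles.

- On day one, run the cushion and resuspend at five to ten times your usual concentration. React with DBCO-NHS for an hour, starting at your current concentration and checking labelling with an azide dye.
- Remove free DBCO thoroughly on qEV or Sepharose CL-4B, since it consumes glycan. Reconcentrate gently on a 100 kDa filter, and keep sodium azide out of all buffers, including column storage buffer.
- Click overnight in 20 to 50 µL per glycan at your proven glycan concentration. Going from 250 to 25 µL cuts glycan use tenfold.
- On day two, clean up all twelve in parallel on 40 kDa spin desalting columns. Use a second pass if needed, as free glycan can compete for lectin.

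Pilot this with one existing glycan at your current concentration, a third and a tenth, comparing binding at equal particle numbers against your old prep. Choose the lowest that preserves binding to your weakest lectin, since weak interactions depend most on glycan density. Count particles after each step, and reduce the DBCO or particle concentration if you see aggregation.

If yours are Gag VLPs, include extracellular vesicles from mock-transfected cells in the pilot. Cushions co-purify vesicles, which can take most of the label in HEK293 preps and so may account for your binding. Other systems may differ, so check by imaging the azide dye against fluorescently tagged Gag. If vesicles dominate and any carrier will do, vesicles alone could give you more labelled particles for the money. If you need VLPs, test another attachment route, such as a genetically displayed tag, before making all twelve.

If your assay immobilises the VLPs, you can skip the final cleanup and wash on the plate or sensor. If harvests exceed a few hundred millilitres, tangential flow filtration followed by Capto Core 700 scales better than cushions. Should columns give poor recovery, spin onto a dense iodixanol layer to avoid a hard pellet.

Reserve some DBCO-only particles as your negative control. DBCO slowly loses reactivity in storage, so click promptly and freeze the finished conjugates as single-use aliquots in 5 to 10% sucrose at −80 °C, after confirming that binding survives a thaw.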